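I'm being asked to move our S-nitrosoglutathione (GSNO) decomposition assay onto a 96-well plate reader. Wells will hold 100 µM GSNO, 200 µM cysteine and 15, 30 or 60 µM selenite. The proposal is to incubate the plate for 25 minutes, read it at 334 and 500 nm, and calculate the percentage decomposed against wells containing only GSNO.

One late read won't do. In cuvettes, these doses with cysteine make absorbance fall and then rise as secondary products appear, so decomposition is understated despite subtracting A500. I need to watch for that in wells too.

I'll read GSNO first, add selenite and then cysteine to a few wells at a time, and follow A = A334 − A500 every half minute for 30 minutes. My estimate will be 1 − A_min/A_start. I'll add 0.5–3 µM wells to measure extent at those doses, and report rebounding wells as lower bounds with their times.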